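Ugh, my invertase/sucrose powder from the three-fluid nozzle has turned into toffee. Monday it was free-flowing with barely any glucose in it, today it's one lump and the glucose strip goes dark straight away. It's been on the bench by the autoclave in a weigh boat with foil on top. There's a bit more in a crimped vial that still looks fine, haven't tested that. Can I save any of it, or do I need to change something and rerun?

The lump is a write-off, but the vial may well be fine, and you probably only need to change the storage. Spray-dried sucrose is amorphous and very hygroscopic, and loose foil won't keep out autoclave steam. Absorbed water drops the glass transition below room temperature, so the powder collapses and the invertase gets going, making glucose and fructose, which are stickier still. Redrying won't undo that. Monday's low glucose says the nozzle did its job.

Move the vial somewhere cool and dry, and open it at room temperature in the driest air you have, ideally a bag flushed with nitrogen. Take two small, equal samples and reseal it. Plain water starts the reaction, so even good powder can darken a strip. Dissolve one sample in 0.1 M sodium carbonate to stop the enzyme, then bring a portion to about pH 7 and test immediately, alongside a glucose control treated the same way. Give the other ten minutes in water or pH 5 buffer. Little glucose in the first and plenty in the second means it's intact and active.

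If it passes, split it into single-use vials and keep them sealed over fresh desiccant in the fridge, letting each warm up before opening. You only need to rerun if you want more, in which case keep the settings and collect straight into vials.

If the vial has also converted, residual moisture from drying is the likeliest cause, followed by a leaky crimp (see whether the cap twists). Rerun with a slower feed and dry the powder overnight under vacuum at room temperature before sealing, aiming for a water activity below about 0.2. If it still cakes, or has to survive open handling, replace a third to half of the sucrose with low-DE maltodextrin to raise the glass transition, checking its glucose background first. The most forgiving fallback is to dry the invertase alone in maltodextrin and blend it with ordinary crystalline sugar.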